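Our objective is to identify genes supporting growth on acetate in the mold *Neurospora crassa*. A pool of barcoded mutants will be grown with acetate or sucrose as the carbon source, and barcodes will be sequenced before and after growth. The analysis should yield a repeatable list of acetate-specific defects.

Most investigators would begin with shaken cultures alone. However, in *Trichoderma atroviride*, scores against the starting pool replicate poorly from liquid mycelium (R about 0.1) and better from agar-grown conidia (about 0.6). That advantage may not carry over to *Neurospora* or to comparisons between media. We will therefore pilot both media in both formats, in triplicate, using one spore pool and identically prepared starting samples. We will compare acetate-versus-sucrose scores for correlation, scatter and known-mutant depletion, and screen spore to spore if plates are clearly better.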